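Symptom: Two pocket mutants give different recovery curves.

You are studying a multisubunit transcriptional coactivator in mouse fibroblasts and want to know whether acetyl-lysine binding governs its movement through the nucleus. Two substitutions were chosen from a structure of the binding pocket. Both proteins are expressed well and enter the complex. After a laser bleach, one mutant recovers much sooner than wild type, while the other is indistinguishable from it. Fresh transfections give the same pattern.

Likely causes: The fast mutant may have lost a second interaction, or the normal one may still bind acetyl-lysine. An assembly test detects neither problem. Tripling a complex's mass slows free diffusion only about 1.4-fold, so large mobility differences mostly reflect contacts with slow partners.

Remedy: Work through these steps, giving priority to the first two.

1. Affinity-purify wild-type and mutant complexes through a shared, unmutated subunit. Blot for the other subunits and for known slow partners, such as RNA polymerase II. Compare partner per recovered complex across replicates. Probe endogenous proteins, because isolated fragments can miss contacts.
2. Measure acetyl-lysine binding directly in your own constructs, and test a function that depends on it. A published description or a reporter alone is insufficient.
3. Keep a mutant that loses binding but preserves its partners. Add an independent one if you can afford it.
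4. Put GFP on the shared subunit. Compare wild type, mutant and a fast reference, such as a subassembly that lacks the partner contact.
5. Start by bleaching about 1.4 µm² and imaging every 0.4 seconds for 30 seconds, adjusting for your complex. Sample about 30 cells over three transfections.
6. Calculate (spot − background)/(reference − background), using an unbleached reference region, and divide by the prebleach mean. For a uniform circular spot of radius w, apparent diffusion is about 0.22w²/t½, where t½ is the half-recovery time.
7. Inspect individual cells, since unusually fast ones may lack a subunit.

Interpretation: If a verified binding-dead mutant moves normally, acetyl-lysine binding is probably not a major determinant of mobility. If two verified mutants disagree, suspect an extra defect in the one that changed. Partner loss may not explain its whole shift, and averaging over the tagged pool can hide changes in a small active fraction.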